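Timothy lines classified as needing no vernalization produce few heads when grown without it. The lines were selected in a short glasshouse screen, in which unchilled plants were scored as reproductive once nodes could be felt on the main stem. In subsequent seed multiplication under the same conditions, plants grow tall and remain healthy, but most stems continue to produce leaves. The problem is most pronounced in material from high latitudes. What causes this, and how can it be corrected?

The screen most likely mistook stem elongation for flowering. Timothy can form elongated stems with palpable nodes while the apex remains vegetative, so the test passes plants that will never head under those conditions. Although many timothies flower in long days without cold, northern material often heads poorly unless chilled, which fits the tall, leafy stems.

Daylength and temperature may contribute. High latitude lines can need more than 16 hours of light when unchilled, and a warm glasshouse can suppress their heading even in long days. For the next multiplication, cover all three factors. Chill well-tillered plants at 4 to 6 °C for 10 to 12 weeks under 8 to 10 hour days, then grow them at 15 to 18 °C with 20 hours of light. Extend the day with lamps that include some far-red.

To confirm the diagnosis, split about ten elongated stems per line and examine the tips under a dissecting microscope. A vegetative apex bears only leaf primordia, whereas a reproductive one shows double ridges or spikelets. If young heads are present, try longer days and another few weeks first. If the apices are vegetative, the existing plants can be cut back, allowed to regrow for about three weeks and then chilled.

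The lines should also be reclassified. Divide plants into clonal pieces and compare chilled with unchilled at both 16 and 20 hours, using known northern and southern cultivars as checks. Record days to head emergence, the proportion of plants heading and heads per plant for about 100 days, keeping non-heading plants in the results. Score tillers as vegetative, elongating or generative, with main and side tillers separate, since side tillers can need longer chilling. Final leaf number is no shortcut, as in timothy it often stays flat even when cold is needed. Lines that head freely unchilled at 20 hours need only longer days, while those that head well only after chilling need cold. State the daylength with each classification, because a line can require cold at 16 hours yet flower without it at 20.

If chilling space is limited, overwinter the plants outdoors and let them flower in natural summer days. Avoid multiplying from just the few plants that headed unchilled, because that would shift the lines genetically towards easy flowering.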